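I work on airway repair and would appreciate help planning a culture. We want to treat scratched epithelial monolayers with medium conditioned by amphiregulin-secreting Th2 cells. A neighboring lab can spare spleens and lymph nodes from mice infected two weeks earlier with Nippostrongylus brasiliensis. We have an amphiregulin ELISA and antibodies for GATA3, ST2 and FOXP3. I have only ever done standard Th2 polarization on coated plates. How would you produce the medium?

Start with uncoated plates. Your Th2 cells were primed in the animal, and the anti-CD3/CD28 in standard polarization can leave such cells with hardly any ST2 or amphiregulin. Even with IL-33 added, it depresses both the share and the count of ST2+ cells. That knowledge comes from Heligmosomoides polygyrus infection alone, so run a pilot with your parasite.

1. Isolate all CD4+ cells and seed 600,000 in 1.2 mL of complete RPMI 1640 per well of a 12-well plate.
2. On day 0, give human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL. Neither IL-4 nor anti-IFN-γ is required.
3. Prepare comparison wells with IL-2 only, and others with both cytokines plus three days of anti-CD3/CD28.
4. On day 5, count GATA3+ST2+FOXP3− cells and run your ELISA. Secretion is the more telling amphiregulin readout, since cells kept in IL-2 alone can stain positive after PMA/ionomycin despite releasing essentially none in culture.
5. If cells are scarce, try IL-25 and TSLP together at 25 ng/mL each. Neither helps singly.

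Your conditioned medium will carry leftover cytokines, so treat control scratches with cell-free medium containing the same additions.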